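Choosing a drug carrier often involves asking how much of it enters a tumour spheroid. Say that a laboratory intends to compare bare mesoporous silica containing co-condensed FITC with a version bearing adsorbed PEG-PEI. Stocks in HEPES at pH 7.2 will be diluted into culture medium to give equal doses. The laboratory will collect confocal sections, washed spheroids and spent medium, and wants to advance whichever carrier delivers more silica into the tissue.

The usual approach is to compare green intensity between spheroids, which assumes that both carriers give equal light per unit mass. Yet in HEPES at pH 7.2, the positively charged, coated form is around 5 to 20 times less bright. Multiplying by a buffer factor does not repair the images, because brightness in buffer does not establish brightness in cells. Coated particles can even give the stronger cellular signal.

Use the sections to describe qualitatively where fluorescence appears. For numbers, use a method independent of fluorescein, such as elemental silicon analysis of washed spheroids, subtracting the untreated background and normalising to spheroid size.

To account for label left in the spent medium, dilute each carrier's dosing suspension in matching medium to make separate standards. Treat samples, standards and blanks with one volume of 10 M NaOH per nine volumes, rock overnight, and read together with excitation at 490 nm and emission at 520 nm. Apply (signal − blank)/slope for the appropriate carrier.

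Rank the carriers by silicon per unit of tissue, and use the images to describe whether label is visible beyond the rim.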